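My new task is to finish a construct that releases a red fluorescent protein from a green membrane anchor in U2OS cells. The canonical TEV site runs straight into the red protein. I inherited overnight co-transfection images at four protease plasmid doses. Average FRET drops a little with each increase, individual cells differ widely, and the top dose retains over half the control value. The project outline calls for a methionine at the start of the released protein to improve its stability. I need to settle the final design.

I should keep glycine at P1′, just after the cut, and insert about ten residues of charged spacer before the red protein. A FLAG-containing spacer should bring cleavage close to completion and may also preserve the released fragment.

My reason is that overnight expression has evidently left the reaction unfinished. After correcting each cell's FRET efficiency for bleed-through and direct excitation, I will divide by the no-protease value to get R. Only about 1 − R is cut, which here is under half. The continuing dose response and the scatter both fit slow cleavage, probably from crowding by the red protein's fold.

Methionine passes in vitro, but here it could cost roughly tenfold in rate. Under first-order kinetics the residual becomes R^0.1, leaving upwards of nine tenths intact. I would be stabilizing a product I barely make.

These expectations rest on few constructs, so I will test old and new together at a modest dose, since saturation conceals differences. I will accept uniformly near-zero R with a calibrated green-to-red ratio close to one.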